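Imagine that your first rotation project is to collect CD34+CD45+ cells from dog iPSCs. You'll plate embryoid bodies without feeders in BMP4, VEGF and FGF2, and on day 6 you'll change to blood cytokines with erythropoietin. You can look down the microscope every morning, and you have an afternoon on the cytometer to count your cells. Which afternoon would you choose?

Most of you would wait for lots of round cells. Those do keep coming until day 18, but they end up almost all erythroid. Your double positives are there mainly on days 6 and 7, and by day 9 you can't detect them. So you harvest while the dish still looks unimpressive.

We know this for one protocol, apparently in one good line. With another line or medium, check by counting live double positives in replicate wells across days 5–9 and your usual day. Until then, choose day 7, and plate extra wells for extra cells.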